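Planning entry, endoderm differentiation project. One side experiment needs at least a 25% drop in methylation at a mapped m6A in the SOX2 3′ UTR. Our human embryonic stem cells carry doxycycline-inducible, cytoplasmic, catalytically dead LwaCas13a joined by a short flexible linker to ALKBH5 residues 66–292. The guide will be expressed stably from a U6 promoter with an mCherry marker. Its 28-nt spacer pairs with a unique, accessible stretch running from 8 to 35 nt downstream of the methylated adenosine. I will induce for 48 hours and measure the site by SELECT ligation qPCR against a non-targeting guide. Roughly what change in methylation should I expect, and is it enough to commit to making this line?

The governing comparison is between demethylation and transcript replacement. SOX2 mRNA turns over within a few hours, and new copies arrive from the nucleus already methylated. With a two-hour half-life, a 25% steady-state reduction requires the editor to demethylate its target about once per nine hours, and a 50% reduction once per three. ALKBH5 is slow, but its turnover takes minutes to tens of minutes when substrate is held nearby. All of this assumes that the tether really presents the adenosine to the active site. Does binding eight nucleotides away ensure that? A short linker restricts the domain's movement, and the isolated core may have little ability to capture neighboring RNA for itself. If the base is outside its working window, neither favorable rates nor 48 hours of induction will help.

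The position of that window cannot be calculated, and ALKBH5's preference for unpaired RNA would point the wrong way. It is an empirical property of this editor that spacers covering the methylated adenosine tend to work, while those just beside it tend not to. The mechanism is unexplained and few placements have been examined, but your guide falls on the unfavorable side. A side-by-side SELECT measurement of covering and flanking guides would show the difference.

Expect close to no change, probably well short of 25%, and do not make the line as designed. Move the 28-nt spacer so that it covers the adenosine near its middle. That guide could still fall short, so measure its editing against the non-targeting control before building the experiment on it.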